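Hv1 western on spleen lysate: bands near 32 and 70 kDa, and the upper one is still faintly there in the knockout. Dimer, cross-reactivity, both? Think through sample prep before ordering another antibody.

Probably both. The 32 kDa band fits monomer, assuming it vanishes in the knockout. A true null can't make dimer, so the residual 70 kDa signal is something else, while the extra intensity in wild type could be dimer on top of it. That depends on equal loading, so I'll check the total protein stain first.

- Endogenous immunoglobulin is my leading suspect for the background. Spleen is full of it, and reduced IgM heavy chain runs near 75 kDa. A secondary-only blot tests this, especially if I'm using anti-mouse on mouse tissue. If positive, I'll switch to an Fc gamma-specific or light-chain-specific secondary.

- Incomplete dissociation would explain real dimer, since Hv1 pairs through its coiled coil and can form a disulfide between subunits. I'll lyse cold in RIPA with protease inhibitors and 20 mM NEM to stop oxidation after lysis, then use 2% SDS with fresh 100 mM DTT.

- Boiling can aggregate membrane proteins, so I'll compare 37 °C for 30 minutes, 70 °C for 10 minutes and 95 °C for 5 minutes.

One 12% gel covers it, with wild type and knockout at 30 µg per lane under each heating condition, an unreduced pair set apart from the DTT lanes, and a duplicate reduced pair to cut off for secondary only. I'll leave a gap between genotypes where possible to exclude spillover.

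If the upper band drops to knockout level as the monomer grows, it's dimer plus background. If it stays put in both genotypes and needs the primary, it's cross-reactivity, and I'll dilute the primary further or preadsorb it against knockout lysate. A stubborn excess in wild type gets one try with 6 M urea, without heating. If the knockout also shows some monomer, I need to recheck the genotype and whether the allele is a leaky gene trap.

There's no need for another antibody as long as the 32 kDa band is cleanly absent from the knockout. I can quantify that under fully reducing conditions.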